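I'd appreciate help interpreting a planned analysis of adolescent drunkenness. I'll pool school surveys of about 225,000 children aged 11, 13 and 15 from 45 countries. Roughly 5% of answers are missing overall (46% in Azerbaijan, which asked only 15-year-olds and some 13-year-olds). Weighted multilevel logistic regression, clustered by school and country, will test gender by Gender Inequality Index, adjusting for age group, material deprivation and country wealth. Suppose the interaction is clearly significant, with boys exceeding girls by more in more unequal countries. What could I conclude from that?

The interaction asks whether the boy-to-girl odds ratio for drunkenness changes with national gender inequality. Because the index varies only between countries, the relevant information comes from 45 national gender gaps, each estimated fairly precisely.

Azerbaijan could matter because its respondents are older and it may lie towards the unequal end of the index, giving it some leverage. However, much of its missingness arose because younger children were not asked, which is very different from children withholding answers according to their drinking. Age group is adjusted for, and boys and girls are compared within the same surveyed ages. Some distortion could remain if the gender gap widens with age, but to create a clearly significant interaction, this one country would need an extreme gap while the other 44 showed little trend. That is unlikely, and refitting without Azerbaijan, or among 15-year-olds alone, should change the estimate only modestly.

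A second consideration is whether the uncertainty reflects the number of countries. Random intercepts alone would overstate the precision of this interaction, so the model should allow the gender effect to vary by country or use country-robust standard errors. This affects the confidence interval more than the direction, and a strong gradient should survive it.

The supported conclusion is that boys' excess in reported drunkenness, on the odds scale, is larger in more gender-unequal countries after the stated adjustments, and Azerbaijan is unlikely to explain it. Predicted prevalences for each gender across the index would show whether the gap reflects less drunkenness among girls, more among boys, or both. The finding is a cross-national association, so it does not establish that inequality causes the gap or that greater equality would make girls drink more.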